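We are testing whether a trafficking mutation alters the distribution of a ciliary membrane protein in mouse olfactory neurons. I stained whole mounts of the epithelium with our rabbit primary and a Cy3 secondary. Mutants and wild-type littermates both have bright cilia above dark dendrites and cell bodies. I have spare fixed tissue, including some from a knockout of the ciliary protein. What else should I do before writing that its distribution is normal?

Your wild-type cell bodies are blank, so this stain cannot reveal a loss there. Weakened transport may still fill the cilia. Make the transit pool visible by amplifying:

1. After the primary, wash thoroughly, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock.
2. Apply biotinylated anti-rabbit at 1:250 overnight at 4°C, then wash.
3. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes. Apply for 25 minutes and wash.
4. Develop in fluorescent tyramide, 1:50 in prewarmed amplification buffer, for 20 minutes. Stop and wash with cold Tris-buffered saline containing 0.1% Tween-20.

Tune antibody dilution and development time on wild type until cell bodies clearly exceed background without plateauing, then treat every genotype identically. The signal should drop in your knockout. Omit the primary to check for secondary binding and endogenous biotin or peroxidase.

Score cilia from a parallel Cy3 set and cell bodies from the amplified set. Tyramide is nonlinear, so avoid fold changes. Evidence for this approach is narrow, and the paired stains will show whether it helps with your protein.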